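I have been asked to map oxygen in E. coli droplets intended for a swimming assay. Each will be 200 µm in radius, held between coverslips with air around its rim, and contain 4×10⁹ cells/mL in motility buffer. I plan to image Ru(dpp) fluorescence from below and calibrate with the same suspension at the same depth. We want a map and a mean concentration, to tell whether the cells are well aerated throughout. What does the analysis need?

I should convert the whole droplet, pixel by pixel, using the matching calibration.

I would hesitate with a large, crowded droplet. There, respiration uses up the oxygen before it reaches the middle, where cells stop swimming and become concentrated. The dye signal dims in that core and falsely reads as oxygen, so the core has to be masked. But I expect that only when the radius exceeds the penetration length, L = √(D·c_sat/(k·n)).

For my sample, the diffusivity D is about 2×10⁻⁵ cm²/s, the saturation concentration c_sat is about 1.5×10¹⁷ molecules/mL, and the uptake k in buffer is about 4×10⁴ molecules per cell per second. With n = 4×10⁹ cells/mL, L comes to roughly 1.4 mm, seven times my radius. Oxygen will reach the centre easily, and the cells will stay motile and nearly uniform. Masking the middle would only discard good data.

That leaves the ordinary steps.

1. I will fix the illumination, exposure and temperature, subtract the camera background from every image, and correct for uneven lighting.
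2. I will image the matching suspension fully deoxygenated to get I₀, and air-saturated to get I_air, keeping the dye concentration and chamber depth the same.
3. I will calculate the quenching constant, K = (I₀/I_air − 1)/c_sat.
4. I will image each droplet in fluorescence, with a bright-field frame to locate its rim and confirm an even spread of cells.
5. I will turn each intensity I into a concentration with the Stern–Volmer relation, c = (I₀/I − 1)/K, and average over the droplet.

I expect an almost flat map close to air saturation. Every pixel inside the rim goes into the map and the mean.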